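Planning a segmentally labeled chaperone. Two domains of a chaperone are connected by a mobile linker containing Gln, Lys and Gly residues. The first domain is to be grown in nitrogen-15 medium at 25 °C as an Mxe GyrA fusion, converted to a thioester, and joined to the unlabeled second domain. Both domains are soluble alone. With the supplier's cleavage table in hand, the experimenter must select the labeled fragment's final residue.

Start with Gly, even though the table discourages it. Easily cleaved junctions such as Lys, Arg and Gln can also hydrolyze during expression, leaving up to half the fragment unable to ligate. Gly generally loses less than a tenth and releases ample thioester with 200 mM MESNA in strongly buffered HEPES, pH 7.4, given at least 12 hours at room temperature. The evidence is limited and differs among laboratories, so verify the choice without isotope: look for free intein on a thiol-free harvest gel, inspect the chitin beads for uncleaved fusion, and try a ligation.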